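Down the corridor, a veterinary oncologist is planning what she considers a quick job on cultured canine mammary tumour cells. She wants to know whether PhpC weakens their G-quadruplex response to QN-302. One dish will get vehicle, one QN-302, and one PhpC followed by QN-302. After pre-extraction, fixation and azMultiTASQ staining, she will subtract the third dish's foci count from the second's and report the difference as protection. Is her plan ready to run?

Add a dish given only PhpC, and measure the combination against it. In human HeLa cells stained this way, PhpC itself multiplies cytoplasmic foci about four to five times. The canine baseline should be treated as unknown, so her subtraction could confuse a shifted starting level with an altered drug response.

She should count cytoplasm and nucleus separately and stain a parallel set for γH2AX. If PhpC-only and vehicle counts match, her subtraction stands. Otherwise, she should compare absolute and fold rises, QN-302 over vehicle against combination over PhpC, and report protection only with γH2AX agreement.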